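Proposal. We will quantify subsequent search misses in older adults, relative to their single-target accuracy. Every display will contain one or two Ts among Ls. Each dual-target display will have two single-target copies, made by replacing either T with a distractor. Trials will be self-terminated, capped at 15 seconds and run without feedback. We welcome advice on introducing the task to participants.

Review. Unequal clutter between conditions is the obvious concern, but your matched copies dispose of it. I am more interested in whether the comparator can react to the procedure, because its reaction would be inseparable from your effect in the final score. Cell biologists see this when an added transfer RNA raises their control reporter, masking the response of the gene under study.

Your comparator reacts to what people are told. If you disclose "one or two", they will persevere for a first T but not a second, and you could attribute the enlarged deficit to ageing.

Without feedback, that disclosure raises single-target accuracy, leaves dual-target accuracy about the same, and inflates the estimate. Please introduce the task as having "zero, one or two" targets, add empty displays to make that true, and permit finishing without a response. Commit to reporting both accuracies separately.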